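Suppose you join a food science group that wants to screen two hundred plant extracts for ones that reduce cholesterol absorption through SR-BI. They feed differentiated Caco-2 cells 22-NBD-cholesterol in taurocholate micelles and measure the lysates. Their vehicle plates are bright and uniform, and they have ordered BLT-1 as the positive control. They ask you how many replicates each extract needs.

First, make sure the tracer can report the receptor, which means getting 21-methylpyrenyl-cholesterol and testing it beside their probe. With 5 mM taurocholate micelles, you should expect 10 µM BLT-1 to remove over 60% of the pyrene signal and essentially none of the NBD signal. Their screen could discard an excellent SR-BI blocker, however often they repeated it.

Start the comparison by asking whether each probe needs its carrier. Give 5 µM probe for three hours in lipid mixtures with 2 or 5 mM taurocholate, near and above the threshold for mixed micelles. Look for a rise of roughly tenfold or more with pyrene. A small rise, typical of NBD, suggests that the carrier is being bypassed.

If you move to lipoprotein delivery, compare serum, recombinant albumin and carrier-free medium. When albumin mimics serum, suspect nonspecific entry. And don't chase brightness, because even pyrene enters nonspecifically without a carrier.

To measure uptake, wash with buffer containing 2 mM taurocholate, lyse in 0.5% SDS, and read against standards in lysate. Set excitation/emission to 330/400 nm for pyrene and 470/530 nm for NBD.

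Now pilot BLT-1. If only pyrene drops, that supports specific inhibition. If both drop, ask whether the effect survives without SR-BI. If neither does, check your inhibitor and receptor expression. With labelled lipoproteins, HDL delivery should fall while LDL delivery holds.

Can you call NBD your passive control? Only after testing carriers, ezetimibe and knockdown of SR-BI or NPC1L1. High-dose ezetimibe can lower its uptake in Caco-2 cells, and so can deleting SR-BI in mouse macrophages. The evidence is narrow and labs differ, so verify these expectations yourself.

Finally, count replicates. Use roughly 16s²/d² per group, where s is the responsive tracer's standard deviation and d is the smallest drop worth finding. That gives about 80% power at 5% significance, before allowing for multiple comparisons.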